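Isotope feeding is meant to reveal which molecules a cell makes. Yet trypanosome parasites can build carbon-13 acetate into fatty acids without any detectable rise in labelling. The probable reason is that the new molecules join a large stock, partly borrowed from serum, and are measured together with it.

In general, a total responds only in proportion to the share of it that changes.

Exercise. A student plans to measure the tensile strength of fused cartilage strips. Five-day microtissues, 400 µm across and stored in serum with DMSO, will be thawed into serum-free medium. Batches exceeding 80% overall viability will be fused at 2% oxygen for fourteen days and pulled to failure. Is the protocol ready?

Solution. It counts all cells together, although they differ in exposure, and the sheltered majority will dilute any loss among the exposed. The interior is the large stock, and the outer shell is the changing fraction. With uniform cell density, losing a 10 µm shell leaves (190/200)³, or 86%, alive. The batch passes, but the load must cross those very surfaces. Strength might therefore be underestimated, though that needs mechanical testing to establish.

The thaw should be revised. Immediate transfer to serum-free medium can kill surface cells, presumably by oncotic shock, a sudden fall in the osmotic pressure of proteins. The joints then remain deficient in glycosaminoglycan. Using warm solutions, wash each 1 mL vial in 10 mL of DMSO-free 90% serum, soak for five minutes each in 50% and 10% serum, and finish in serum-free medium.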